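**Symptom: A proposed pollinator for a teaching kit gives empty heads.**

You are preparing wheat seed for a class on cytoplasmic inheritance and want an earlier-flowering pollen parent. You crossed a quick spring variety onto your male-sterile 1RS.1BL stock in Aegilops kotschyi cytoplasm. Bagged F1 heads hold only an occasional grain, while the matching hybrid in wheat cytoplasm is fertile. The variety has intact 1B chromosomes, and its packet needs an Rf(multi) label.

The usual first move is to label the variety a nonrestorer, perhaps after resowing the F1. Resowing only tests the same genotype again. An F1 can be nearly sterile while carrying a sound Rf(multi), and that same single copy can restore normally a generation later. Your fertile control implicates the cytoplasm without locating any fault on 1BS.

**Remedy:** Leave the packet unlabeled until you have backcrossed.

1. Pollinate the F1 with the 1RS.1BL maintainer.
2. Keep the offspring that markers or banding identify as 1B + 1RS.1BL. Expect to discard about half.
3. Raise them with the sterile stock, wheat-cytoplasm controls and a known single-dose restorer.
4. Bag heads before flowering, and divide grains by spikelets for each plant.

A value near that of the single-dose restorer, about 2, means the variety has a functional allele. This is the likeliest result, although the supporting evidence is sparse. Continued sterility calls for more backcrosses and another tester.

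If the class needs a fertile F1, choose a combination you have checked directly, whatever the label says.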